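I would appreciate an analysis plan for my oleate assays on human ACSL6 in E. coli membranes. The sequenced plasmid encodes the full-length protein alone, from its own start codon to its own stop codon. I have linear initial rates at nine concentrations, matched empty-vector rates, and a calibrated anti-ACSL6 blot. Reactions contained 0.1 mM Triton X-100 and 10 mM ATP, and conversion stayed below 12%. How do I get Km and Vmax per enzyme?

An ordinary background subtraction and Michaelis–Menten fit will do. ACSL6 kinetics need extra suspicion when the protein carries a C-terminal tag, which can cut activity per enzyme about tenfold relative to an N-terminal tag while leaving plausible curves. That calls for moving the tag to the N-terminus and checking against untagged enzyme. Your protein runs from its own start to its own stop, so it already is the untagged enzyme and needs no recloning.

1. Convert each signal to oleoyl-CoA formed per minute. Your detergent, ATP and conversion are all within suitable ranges.
2. At each oleate concentration, subtract the rate for an equal amount of empty-vector membrane protein.
3. Read the ACSL6 amount from the linear range of your blot calibration. Include the monomer near 70 kDa and any dimer near 140 kDa, which can survive mild SDS treatment.
4. Divide each net rate by the ACSL6 mass in that reaction to obtain specific activity.
5. Fit specific activity = Vmax × S / (Km + S) by nonlinear regression, where S is the oleate concentration. Inspect the residuals, and make sure your concentrations extend well to either side of Km.
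6. Report both parameters with confidence intervals, carrying the blot uncertainty into Vmax. Give the isoform and assay conditions, and describe Km as apparent, because oleate partitions into membranes. If you want a turnover number, express Vmax per mole of ACSL6 subunit.

When you compare your results with published ones, check how those enzymes were built. A lower value from a C-terminally tagged protein would not be a reason to doubt yours. Labs have had mixed results with such tags, so you would need a side-by-side assay before attributing a particular gap to one. Your own parameters can be reported as fitted, with no correction.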